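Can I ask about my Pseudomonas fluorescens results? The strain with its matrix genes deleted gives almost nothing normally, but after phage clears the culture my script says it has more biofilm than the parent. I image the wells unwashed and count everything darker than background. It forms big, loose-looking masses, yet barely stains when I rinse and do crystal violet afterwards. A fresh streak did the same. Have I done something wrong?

Probably not at the bench, but your script is most likely counting unattached aggregates as biofilm. After phage lysis, strains without matrix can form large clumps that the parent may lack, hiding or even reversing their defect. The fresh streak suggests yours are reproducible. There are three candidate causes:

- Released DNA and other polymers may bind or push debris and surviving cells together. This is my best bet, and DNase I may loosen them.
- Phage-resistant survivors may be clumping, as mutants with altered LPS often do. These should keep growing, and purified colonies should resist phage and clump without it.
- Phage may have selected cells making another matrix polymer, particularly if you deleted only one system. Look for wrinkly or mucoid colonies.

Use your phage-treated deletion wells to calibrate the script. If the masses are larger than the parent's colonies, set a maximum object area between them and apply it to every well. On separate wells, check that the deletion strain scores near zero and mature parent colonies survive. If sizes overlap or the parent is confluent, use a matrix stain instead.

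Next time, run both strains with and without phage, plus a phage-only blank. Image, rinse gently, image the same fields again, then do crystal violet to check the ranking independently. In spare unwashed wells, compare DNase I (about 100 µg/mL with magnesium and calcium, for an hour) with buffer alone, adding both slowly because pipetting can break the masses. Streak some of the material too. If that is inconclusive, a live/dead stain will show whether it contains many intact cells.

Report the excluded masses as aggregate area and crystal violet as attached biomass. If the masses prove to be alive, phage-induced clumping without the usual matrix is worth following up.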